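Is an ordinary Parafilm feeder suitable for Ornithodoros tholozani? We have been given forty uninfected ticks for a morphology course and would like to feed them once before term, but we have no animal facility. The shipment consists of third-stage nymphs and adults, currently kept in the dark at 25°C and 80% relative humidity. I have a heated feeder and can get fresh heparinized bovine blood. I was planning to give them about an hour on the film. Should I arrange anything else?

A short meal through Parafilm is the usual first choice, and it is right for your ticks. Membranes cause trouble in this species at the larval stage. Larvae seem too small to attach, so they are instead immersed in blood overnight at 35°C. You have third-stage nymphs and adults, which can feed through the film, so go ahead as planned.

Extract lipids from acaricide-free dog hair in 2:1 chloroform and methanol, working in a fume hood. Coat the side of the film that the ticks will touch, and let all the solvent evaporate. Stay with the same hair donor if you feed again, as a change may affect performance.

Use blood no more than a week old that has tested negative for Borrelia by PCR. Set five ticks of a single stage over 1.5 mL at 37°C and leave them for an hour. Count how many engorge out of those offered the meal, then put them back in your present holding conditions.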